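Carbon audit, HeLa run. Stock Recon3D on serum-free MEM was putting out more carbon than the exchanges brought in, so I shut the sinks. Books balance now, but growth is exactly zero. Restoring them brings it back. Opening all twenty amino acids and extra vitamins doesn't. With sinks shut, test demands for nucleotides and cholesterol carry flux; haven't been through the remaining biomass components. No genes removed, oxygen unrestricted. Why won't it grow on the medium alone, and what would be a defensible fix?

Most likely phospholipids are blocked. Recon3D 3.01 cannot make their generic acyl groups (Rtotal, Rtotal2 and Rtotal3), which its triglyceride sink was supplying.

- Confirm this in your version: maximise demands for the remaining biomass components, lipids first, then reopen sinks singly.
- Add a reversible cytosolic reaction pooling one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into 4 Rtotal-CoA. Make that interconvertible with Rtotal2-CoA and Rtotal3-CoA. Equal shares are an assumption, so prefer measured composition, keeping CoA balanced.
- Test each donor, since one blocked donor disables the pool. HeLa cannot make linoleate and MEM lacks it, so use a synthesisable isomer or redefine the pool.
- Trace remaining blocks to missing transport or carrier recycling steps.
- Confirm growth, and no ATP or carbon production with all uptake closed. Lipid fluxes remain unvalidated.

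The fallback is the minimum set of sinks, capped at biomass requirements, declared and counted in the carbon audit.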